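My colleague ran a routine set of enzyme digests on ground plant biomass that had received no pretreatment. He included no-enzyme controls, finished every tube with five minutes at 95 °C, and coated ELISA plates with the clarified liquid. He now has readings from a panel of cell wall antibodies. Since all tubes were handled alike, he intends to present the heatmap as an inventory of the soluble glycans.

**Review:** Identical handling cannot expose a loss that every tube shares. Even brief heating can take much of the arabinogalactan and rhamnogalacturonan-I signal out of such liquid, probably because these glycans are linked to proteins that precipitate. His inventory may therefore understate them, and no known factor can correct it.

I recommend new digests, ended by 5 minutes on ice. He should centrifuge them for 15 minutes at 4,000 × g and 4 °C, filter the cold supernatants through low-binding 0.2 µm membranes, and snap-freeze single-use portions. These should stay at −80 °C and be thawed on ice just before coating.

The effect is not well characterized across tissues and buffers, so he should heat one extra set of no-enzyme controls. Heat is acceptable only for antibody groups where that set matches the unheated one within replicate scatter.

Cold leaves the enzyme intact, so he should also coat clarified control liquid containing soluble substrate, with and without freshly added enzyme. If enzyme lowers the signal, he should use heated portions for the substrate's epitopes and unheated portions for pectins and arabinogalactans.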